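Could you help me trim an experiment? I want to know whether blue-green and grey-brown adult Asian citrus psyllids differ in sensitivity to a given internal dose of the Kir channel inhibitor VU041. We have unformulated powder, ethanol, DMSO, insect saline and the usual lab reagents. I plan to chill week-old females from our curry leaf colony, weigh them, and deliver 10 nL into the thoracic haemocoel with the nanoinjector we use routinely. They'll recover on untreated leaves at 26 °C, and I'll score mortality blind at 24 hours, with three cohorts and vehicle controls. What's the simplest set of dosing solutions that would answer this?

The natural minimum would be one DMSO stock, a few dilutions in saline and a matched vehicle. Whether that works depends on how much VU041 you can keep dissolved in 10 nL, because it is a lipophilic compound with poor water solubility.

A 100 micromolar solution delivers just one picomole, roughly 0.4 ng. In a psyllid weighing around half a milligram, that averages a few micromolar before fat uptake and metabolism. It might inhibit some channels, but there is little reason to count on death within a day. Much stronger saline dilutions risk precipitating, leaving you with nominal doses that never reach the haemolymph in solution.

Neat solvent looks like the shortcut, but 10 nL is about two percent of body mass and a considerably larger share of the haemolymph. Either DMSO or ethanol could injure the insects at that load, and the compound could still precipitate inside them. Vehicle controls would reveal the injury but miss the precipitation. Topical dosing would allow more compound, but would reintroduce the cuticular differences your injections are meant to bypass.

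Size differences between morphs are covered by weighing, and age, sex and chilling are already matched. What remains is whether any soluble, tolerated formulation kills enough insects to compare. I think there is a substantial chance that none does, though I cannot establish that from the arithmetic alone.

Start with only two solutions, therefore: saline containing 10 percent DMSO, and the strongest VU041 preparation that stays dissolved in that vehicle. Check that it shows no crystals or pellet after standing for the length of an injection session and being spun, then inject about twenty females of each morph with each solution. Commit the three cohorts only if the compound kills well over half of at least one morph while controls stay healthy, using five twofold steps from that top concentration at constant DMSO. Otherwise, stop there, because shared survival would not demonstrate equal sensitivity.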